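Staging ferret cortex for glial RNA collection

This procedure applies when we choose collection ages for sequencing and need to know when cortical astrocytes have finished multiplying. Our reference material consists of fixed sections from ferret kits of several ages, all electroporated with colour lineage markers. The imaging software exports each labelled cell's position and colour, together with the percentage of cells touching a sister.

1. Choose the age from the Ki67-positive or EdU-positive fraction of astrocytes, because touching sisters can outlast proliferation. In mouse cortex, about a fifth of labelled astrocytes remain paired when division has nearly stopped, as separation also slows.
2. Record the software's percentage only as cell arrangement. Waiting for it to reach zero could postpone collection needlessly.
3. Compare spacing between EdU-positive sisters after 24 and 48 hours at two ages. Less spreading in older kits indicates slowing. This needs checking because the mouse evidence is modest and ferrets may differ.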